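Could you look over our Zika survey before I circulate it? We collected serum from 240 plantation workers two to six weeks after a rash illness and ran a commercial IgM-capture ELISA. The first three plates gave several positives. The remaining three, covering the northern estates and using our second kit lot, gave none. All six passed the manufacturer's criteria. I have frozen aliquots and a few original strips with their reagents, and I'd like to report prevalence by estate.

A positive reading arises when captured IgM binds antigen, which binds biotinylated detection antibody, which recruits streptavidin-enzyme. Certain kits supply controls with biotin already attached to the IgM. These stay positive when the middle reagents fail, so your geographical pattern could be a difference between lots.

1. Withhold the northern figures, and ask the manufacturer what its controls are made from, since designs vary.
2. Use your remaining strips to compare lots on 8 to 10 characterised sera, covering negative, weak and strong reactions.
3. Above all, repeat the northern samples with independently confirmed, weak Zika IgM serum and negative serum in each run. A run that misses the positive is void, whatever the insert says.
4. If only the second lot fails, substitute original reagents one by one to see which rescues the signal. Send that finding to the manufacturer, and obtain reportable results with an intact, verified kit.

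Calculate estate prevalences from verified runs alone. Your positives still need separate attention, because these checks cannot exclude dengue cross-reaction.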